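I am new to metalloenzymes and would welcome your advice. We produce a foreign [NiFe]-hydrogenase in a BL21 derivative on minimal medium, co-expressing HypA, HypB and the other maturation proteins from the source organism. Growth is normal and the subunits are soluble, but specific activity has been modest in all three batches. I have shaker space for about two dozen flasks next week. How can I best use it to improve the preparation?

Most people would add plenty of nickel to every flask, since BL21 is bad at importing it. That can work, as the IPTG-induced regulatory hydrogenase of Cupriavidus necator may respond all the way to 100 µM, even alongside a permease. It can also backfire. For that bacterium's soluble hydrogenase in M9 autoinduction, 1 µM is enough with no permease at all, and activity stalls or drops at 25–100 µM. Reports conflict for reasons still unknown, so let your flasks decide.

Use 21 of them, three each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Give them the same inoculum, induction, harvest time and lysis. Plot final density and specific activity against dose, expecting poorer growth at the top. Work from then on at the first concentration where activity reaches its highest level.

If that level is still modest, examine induction, harvest and lysis, then retest with a permease such as HoxN1. For the soluble enzyme, more nickel cannot deliver what the permease does, although it partly compensates when HypA and HypB are lacking.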